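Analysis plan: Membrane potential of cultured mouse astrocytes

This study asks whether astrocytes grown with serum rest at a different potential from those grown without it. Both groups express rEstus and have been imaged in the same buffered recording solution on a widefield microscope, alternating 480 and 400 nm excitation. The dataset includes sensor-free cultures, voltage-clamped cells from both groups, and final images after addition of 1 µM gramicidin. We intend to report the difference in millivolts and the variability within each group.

**Pixel selection.** All ratios will come from the cell periphery. An interior that looks empty at 480 nm may hold sensor that fluoresces strongly at 400 nm without following plasma membrane voltage. Averaging entire astrocytes would then bias them toward depolarization, and any effect of serum on sensor trafficking could pass for an electrical effect. Sensor-free cultures cannot reveal this contribution, and calibration can absorb only its average.

After excluding the first second of illumination for photoswitching, an analyst blind to group will trace a band matching the visible rim at 480 nm. The band will be superimposed on the 400 nm image. Segments that contact internal puncta or lack clear membrane labeling will be removed.

**Ratio.** The retained pixels will serve for both channels, giving R = (mean F480 − background480)/(mean F400 − background400). Background estimates will account for autofluorescence, which matters most in the weak 400 nm channel.

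**Calibration.** Clamped astrocytes will be measured under the same selection rule, optics, and extracellular pH. We will fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)] for its maximum, span, midpoint, and slope factor. Voltages will follow from V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Estimates close to either plateau will be marked unreliable.

**Validation.** Support for this choice of region is qualitative and limited to rEstus in HEK293T cells, so we will examine both channels in both astrocyte groups. We will vary band width and tighten it wherever added interior lowers R. Single-cell calibration curves should nearly coincide, and gramicidin-treated cells should cluster around 0 mV. Strongly positive cells will be reinspected for internal 400 nm fluorescence.

**Comparison.** We will estimate the group difference and its confidence interval with independent culture preparations as replicates, and report the spread between cells separately.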